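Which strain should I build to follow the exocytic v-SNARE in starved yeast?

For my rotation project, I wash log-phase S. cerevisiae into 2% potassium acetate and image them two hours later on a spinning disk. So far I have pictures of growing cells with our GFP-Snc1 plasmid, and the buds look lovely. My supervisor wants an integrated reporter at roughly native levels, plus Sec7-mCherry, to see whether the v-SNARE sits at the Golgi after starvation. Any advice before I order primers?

Best answer: Order primers for SNC2. Those lovely Snc1 buds owe a lot to overexpression. At low levels GFP-Snc1 is faint, and acetate leaves it diffuse in nearly every cell, even with tandem GFP. You would conclude that almost no compartment carries the v-SNARE. Its paralog Snc2 stays bright on a few enlarged trans-Golgi network puncta, for reasons that remain unknown.

Integrate one GFP at the N-terminus of Snc2, at its own locus, under the SED5 promoter. Pair it with Drs2 carrying three C-terminal mCherry copies. Drs2 spans the membrane, whereas Sec7 is peripheral and would need validating, because starvation releases some peripheral Golgi proteins.

Check growing cells for internal Snc2 structures and labeled necks on large buds. Then take whole-cell stacks about every ten seconds, both soon after the wash and at two hours. Count cells with foci in each channel before measuring overlap. Both proteins overlap with Tlg2, but confirm their overlap with each other yourself.

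This advice rests on one strain background, so build the matching Snc1 strain too if you can.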